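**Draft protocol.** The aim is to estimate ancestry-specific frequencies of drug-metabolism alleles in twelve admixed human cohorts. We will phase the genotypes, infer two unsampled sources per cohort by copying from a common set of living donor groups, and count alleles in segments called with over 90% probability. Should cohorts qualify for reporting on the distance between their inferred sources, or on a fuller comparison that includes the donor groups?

**Comments.** Segments are being sorted into two classes without a true specimen of either. Sorting by surrogate examples can fail even for very different classes, if the examples are no nearer to one than to the other. With such donors, alleles would probably be credited to the wrong ancestry, drawing the two frequencies together and hiding a real difference. The 90% threshold offers limited protection, because those probabilities assume a correct model.

Take the fuller comparison. Source Fst may show virtually no association with expected accuracy across real cohorts. Donor contrast, Rst, shows a modest one and helps expose misplaced confidence.

1. Rebuild partial sources from the most probable calls, excluding fits with a nearly empty minor source.
2. Estimate Weir–Cockerham Fst from each source to each panel, giving Fa and Fb. Use site-specific counts, and sum numerators and denominators before dividing.
3. Average (Fa − Fb)² / [0.5 × (Fa + Fb)] over panels, and rank the cohorts.
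4. Hold back the lowest until simulations, with true sources withheld, show acceptable error.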